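Read hastily, matching bacterial family trees seem to prove a genus assignment. But among close freshwater relatives, a few misaligned bases can mislead every tree method and every resampling, since all receive the same alignment. Realigning can expose the mistake.

I also read that two antibody stains can miss a repeat protein that denatured mouse extracts reveal, possibly because its shape hides both targets. Each story has checks that pass through one bottleneck.

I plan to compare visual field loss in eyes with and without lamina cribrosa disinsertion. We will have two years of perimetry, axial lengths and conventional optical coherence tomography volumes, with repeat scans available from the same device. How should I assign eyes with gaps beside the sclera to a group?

Any rule based on consistency would keep consulting one kind of signal, and reproduce its mistakes. Slices and en face views would be my trees and stains, with single-polarization detection as the bottleneck. Scleral birefringence can darken an intact laminar margin in all of them, putting sound eyes in my defect group and blurring any real difference.

Unlike an alignment, these data can't be repaired, because the missing component was never recorded. I'll request dense polarization-diversity scans, relocate each gap in the conventional-style reconstruction, and assign the eye only if the gap survives, unshadowed, in the matching polarization-independent slice. Untested gaps I'll call suspected, birefringence artifact not excluded, and I'll rerun the comparison with some reclassified.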